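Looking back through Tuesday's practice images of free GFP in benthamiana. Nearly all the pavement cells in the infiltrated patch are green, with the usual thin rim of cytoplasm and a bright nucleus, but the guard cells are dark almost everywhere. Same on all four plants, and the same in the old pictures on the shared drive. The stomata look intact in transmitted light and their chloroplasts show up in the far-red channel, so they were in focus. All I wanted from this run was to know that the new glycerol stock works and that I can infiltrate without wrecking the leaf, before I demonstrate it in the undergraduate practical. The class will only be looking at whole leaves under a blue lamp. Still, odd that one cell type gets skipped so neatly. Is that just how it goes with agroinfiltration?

Yes, that's normal for agroinfiltration. Mature guard cells are rarely transformed, and they lack functional plasmodesmata, so free GFP can't diffuse in from their neighbours. Nearly all the pavement cells glowing on four plants means your stock and technique are both fine, and the dark guard cells won't be visible on a whole leaf.

For the practical, infiltrate about three days ahead and include a buffer-only patch for comparison. Try the actual lamp beforehand in a darkened room, with a yellow or orange viewing filter, since reflected blue light can otherwise drown out the green.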